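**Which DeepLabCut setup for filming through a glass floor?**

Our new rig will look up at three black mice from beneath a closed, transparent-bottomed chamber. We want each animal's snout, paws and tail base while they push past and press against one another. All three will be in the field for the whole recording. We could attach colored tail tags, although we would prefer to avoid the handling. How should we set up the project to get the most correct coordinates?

Plan to compare two setups, because multi-animal DeepLabCut omits keypoints when matching mice press together.

Begin with multi-animal tracking of six points per mouse and fix the swaps. Overlay two of those points per animal in individual colors. On that footage, train a single-animal EfficientNet_b0 project in which every mouse has its own parts, such as `cyan_snout` and `yellow_snout`. Label by marker, estimate parts blocked by another mouse, and add around 200 frames per round until held-out accuracy plateaus. Run predictions on marked footage too.

This yields more correct points for small groups of black mice in version 2.2.3, sometimes with more misplaced ones. Check your version and underside view by hand-labeling unseen contact clips. Score both setups as correct points over all true points, since counting only predictions conceals omissions. Tally misplacements and identity errors separately.

Tail tags are workable, but they sometimes detach, and their advantage is established only on training frames. Use drawn markers, and adopt that setup if it wins your comparison with acceptable paw placement.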